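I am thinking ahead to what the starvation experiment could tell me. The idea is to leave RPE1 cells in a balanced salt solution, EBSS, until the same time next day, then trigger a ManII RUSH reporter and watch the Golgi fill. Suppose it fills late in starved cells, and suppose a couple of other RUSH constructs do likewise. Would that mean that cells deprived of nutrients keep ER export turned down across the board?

A RUSH curve comes from several events in a row: biotin enters, the reporter leaves its streptavidin hook, and the freed protein travels to the Golgi. My clock runs through all of them. Three late constructs could therefore reflect one slow release step, and their agreement would not establish a general defect.

That matters here. After 24 hours in EBSS, RPE1 cells still deliver ManII-SBP-GFP late, but ss-DsRed freed by SLF arrives at about the fed rate. Endogenous ERGIC-53 recovers as well. Slow release is one candidate, though ManII could equally have a real transport problem of its own.

So I need evidence that doesn't pass through biotin. Alongside RUSH, I'll time ss-DsRed arrival after SLF and follow SNAP-tagged endogenous ERGIC-53 into new peripheral sites, in fed cells and at 2 and 24 hours. Should RUSH be the lone straggler, I'll raise biotin sharply in both media, then try ManII in the SLF system if the gap survives. Unless all three slow, I won't call it a general shutdown.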